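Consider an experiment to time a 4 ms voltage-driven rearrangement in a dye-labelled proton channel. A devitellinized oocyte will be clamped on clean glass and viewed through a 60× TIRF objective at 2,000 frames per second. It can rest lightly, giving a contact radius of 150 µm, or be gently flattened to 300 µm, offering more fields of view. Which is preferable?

The options differ in how far current must run through a confined film to reach the observed surface. Widening any such contact adds capacitance without improving access, so charging time grows with the radius squared.

For a 5 nm film beneath this oocyte, rough estimates are 6 ms resting and 24 ms flattened. Either would make the channel seem sluggish.

Choose the smaller contact, and also deepen the film with a conductive, hydrated polymer cushion that keeps the membrane within TIRF range. Merely blocking adhesion adds little depth. Polyethylenimine of about 750 kDa is effective in spite of its positive charge. Coat the glass for 30 minutes at approximately 8.6 mg/mL in saline, rinse extensively and leave it covered. Since the cushion's thickness is unknown, verify with di-8-ANEPPS that charging is several times faster than 4 ms, and corroborate the rate by cut-open fluorimetry.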